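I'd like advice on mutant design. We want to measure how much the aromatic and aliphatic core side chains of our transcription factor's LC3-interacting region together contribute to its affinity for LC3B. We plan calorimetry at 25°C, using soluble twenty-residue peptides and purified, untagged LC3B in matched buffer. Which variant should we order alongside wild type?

Many would worry about a dimerizing tag inflating affinity, but your LC3B has none. The subtler issue is that a supposedly disabled control can retain enough activity to mislead. Yeast with an uninduced gene can stain as darkly as induced yeast, probably because leaked product builds up and saturates the stain. Likewise, a double-alanine motif can lose LC3B yet bind other ATG8s and support normal function. Claims about ATG8 dependence therefore call for a core-plus-flank deletion as well, and tests against all six paralogs.

That trap requires treating the mutant as a zero, and you are asking only what two side chains contribute to one interaction. Other paralogs are absent from your calorimeter, and any remaining LC3B affinity belongs in your answer. Order the usual peptide with alanines at positions 0 and +3, and titrate it as you do wild type.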